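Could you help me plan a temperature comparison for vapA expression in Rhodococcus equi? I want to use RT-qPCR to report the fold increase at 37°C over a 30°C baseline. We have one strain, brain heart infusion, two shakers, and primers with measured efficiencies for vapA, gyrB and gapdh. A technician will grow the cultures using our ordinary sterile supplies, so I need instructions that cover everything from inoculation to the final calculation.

The most important instruction is to grow everything in glass. Some plastic tubes raise vapA mRNA around 70-fold at 30°C, which can reduce a contrast of a couple of hundredfold to about threefold even with correct temperature and pH.

1. Write "glass" beside every growth vessel, including starters. Otherwise your technician may reasonably choose disposables.
2. Grow starters overnight in brain heart infusion at about pH 7, 30°C and 200 rpm.
3. Dilute to an OD600 of 0.1, using 3 ml per 16 mm glass tube or 25 ml per 250 ml glass flask, loosely capped. Set up three independent cultures at 30°C and matched ones at 37°C.
4. Use a pilot growth curve to harvest both groups in the same phase. Verify that pH has not fallen and stabilize RNA promptly. A brief spin in plastic is reasonable, but do not leave live cells waiting in it.
5. For each gene, compute Q = A^(Cq of the 30°C glass culture − Cq of the test culture), where A is the measured amplification factor per cycle. Normalized expression is Q(vapA) / √[Q(gyrB) × Q(gapdh)], provided both reference genes are stable.
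6. Look for a contrast on the order of a hundredfold, and set acceptance limits from your replicates. At 30°C, expect a little transcript and no VapA by immunoblot. If the contrast is small, ask which vessels were used before altering the assay.

Should plastic be necessary, test several tubes per lot against glass at 30°C with equal fill and shaking. Accept only lots that agree within replicate variation, and record their numbers. Switching supplier or polymer is unreliable. Autoclaved or siliconized polypropylene, or PTFE, may work but needs the same check.

The evidence is limited to one laboratory and overnight tube cultures. The mechanism is unknown, as is the effect's size in flasks or exponential growth, so a side-by-side check is your best guide there.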